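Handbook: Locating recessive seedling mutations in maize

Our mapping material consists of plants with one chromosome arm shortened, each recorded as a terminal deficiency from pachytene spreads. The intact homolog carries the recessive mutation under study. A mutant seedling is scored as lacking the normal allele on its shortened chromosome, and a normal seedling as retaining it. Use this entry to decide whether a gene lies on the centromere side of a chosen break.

1. Confirm the arm and include intact-chromosome controls, so that the phenotype reliably reports allele loss.

2. Test the chosen deficiency and at least two independent ones broken farther out, one only slightly. A shortened chromosome may carry an unseen distal fragment that supplies the normal allele, however many seedlings you score.

3. Record "proximal" only if all give normal seedlings, because smaller deficiencies must retain any truly proximal gene. Record "distal" if the chosen deficiency uncovers the mutation and the series agrees.

4. If the chosen deficiency covers a mutation that smaller ones uncover, retest, then map from the others. Several genes behaving this way indicate a rearrangement and need their own bin. A larger deficiency cannot resolve this, since uncovering there also fits a position between the breaks.

5. As loci accumulate, order the deficiencies to minimize contradictions and list their contents from the scores. Cytological lengths can misrepresent both.

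6. Consult the linkage map before selecting flanking markers, because it provides independent evidence.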